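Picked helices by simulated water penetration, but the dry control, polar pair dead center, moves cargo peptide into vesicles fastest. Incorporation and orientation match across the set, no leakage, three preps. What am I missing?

Your screen probably misses dry disruption. Given those controls, I'd believe the result and consider these explanations in order.

1. The central pair may ease crossing by depleting lipid tails without admitting water. Evidence is mixed and it may depend on cargo, so check by counting tail beads within 2.0 nm of each helix laterally and 0.5 nm of the midplane. Look for a drop from a fully hydrophobic helix that exceeds replica error and tracks your rates.
2. The pair may hydrogen bond to cargo mid-crossing, or hydrate only when it arrives. Run umbrella sampling with cargo for this helix and your wettest, looking for a lower barrier and those contacts.
3. The pair may assemble helices into an active oligomer. Titrate loading about tenfold, where a steeper than linear rate suggests assembly, and simulate dimers if so.
4. The wetter helices may trap cargo at the interface. Compare cargo binding, and move their polar residues inward if it's stronger.

Make the control your lead and rank by cargo barrier. If barriers don't match the rates, test single substitutions and shift the pair one turn either way.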